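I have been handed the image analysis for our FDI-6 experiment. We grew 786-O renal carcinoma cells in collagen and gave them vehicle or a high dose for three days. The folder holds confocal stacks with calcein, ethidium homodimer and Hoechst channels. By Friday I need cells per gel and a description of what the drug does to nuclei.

My habit is to count nuclei, but FDI-6 can leave roughly half the cells without Hoechst signal, and ethidium may not flag them. I would silently drop affected cells. Instead I will outline calcein bodies without nuclear seeds, add ethidium-positive dead cells, and score each nucleus as intact, fragmented or undetectable. Beside nuclear size, I will report the fragmented and undetectable fractions of all cells. That rough half rests on little evidence, so I will check our stacks by eye, remembering that missing signal need not mean missing DNA.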